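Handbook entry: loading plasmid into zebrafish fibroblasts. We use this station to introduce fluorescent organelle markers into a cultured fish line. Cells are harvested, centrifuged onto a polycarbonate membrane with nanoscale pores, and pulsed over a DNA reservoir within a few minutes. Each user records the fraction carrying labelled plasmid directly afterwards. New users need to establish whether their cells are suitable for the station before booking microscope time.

Rejecting a line after one poor run may blame the cells for a surface problem, because spinning does not ensure sealed pores.

1. Coat membranes with about 12 nm of alumina by atomic layer deposition at 90 °C. This greatly improves INS-1 delivery, probably through quicker adhesion, whereas bare, PVP and apparently fibronectin surfaces barely work.
2. Compare coated and ordinary membranes at your real delay with identical pulses, because the benefit needs confirming in fish cells.
3. Read the label immediately, and check for clumping before increasing voltage, since clumps suggest weak attachment.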